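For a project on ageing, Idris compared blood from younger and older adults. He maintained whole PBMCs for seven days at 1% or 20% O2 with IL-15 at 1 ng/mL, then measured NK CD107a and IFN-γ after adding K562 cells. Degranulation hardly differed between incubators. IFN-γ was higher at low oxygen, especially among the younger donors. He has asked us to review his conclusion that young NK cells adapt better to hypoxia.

Data like these can arise because the control changes during the week. At 20% oxygen, NK cells proliferate and produce less cytokine with successive divisions, while hypoxic cells barely divide and keep their output. If younger donors' cells divide faster, they could look better adapted simply because their controls decline further. Division plausibly explains the IFN-γ reversal, though it accounts less well for the equal degranulation.

Idris should repeat the work as follows.

1. Make day 3 the main flow harvest. Both CD107a and IFN-γ should then be lower in hypoxia. This change matters most.
2. Keep whole PBMCs and K562 targets. Enriched NK cells give ratios near 1 on either day. Antibody-coated targets reveal a day 3 degranulation deficit in both preparations, but no clear IFN-γ deficit.
3. Label cells with a division-tracking dye before seeding, and pilot days 3 and 7 in a few donors from each age group.
4. Run the five-hour challenge at each culture's own oxygen level, including wells without targets.
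5. Using percentages of positive NK cells, calculate for each donor: (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%). Report both arms, since a falling denominator raises the ratio without any recovery.
6. Wherever IFN-γ is higher in hypoxia, compare cells with equal division counts. A shrinking gap points to proliferation. Do this before interpreting any age difference.
7. Use day 7 for proliferation and direct target death. Killing begins falling by day 3 and stays impaired despite normal degranulation. If cells are scarce, reduced granzyme B offers supporting evidence.

The evidence is narrow and supports directions only, and day 3 is not a proven optimum. It also rests on pressurized hypoxic culture, which can raise degranulation, so the pilot must use his own incubators. High-dose IL-15 or feeder expansion preserves more killing and would require the timing to be worked out again.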